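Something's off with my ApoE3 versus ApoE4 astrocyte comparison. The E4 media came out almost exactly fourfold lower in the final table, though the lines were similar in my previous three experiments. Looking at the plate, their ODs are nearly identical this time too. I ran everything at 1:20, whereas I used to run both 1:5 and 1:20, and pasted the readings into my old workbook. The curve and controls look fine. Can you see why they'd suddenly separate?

I'd bet the old workbook is still multiplying the E4 wells by 5 and the E3 wells by 20. That gives exactly a fourfold gap, and nearly identical ODs at the same dilution on the same curve must give nearly identical concentrations. The E4 readings probably landed in cells that used to hold your 1:5 samples.

Click on one final value for each genotype and trace the formulas back to the dilution factor. Or, in a copy, paste the same OD into every sample cell and see where the results diverge. Set all the factors to 20, and E4 should come back up alongside E3.

If they already say 20, look for a second correction buried in a formula, or old cell counts or protein values in a normalization column. There's no need to rerun the plate. For next time, keep a blank template with the dilution entered in a visible column beside each sample.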